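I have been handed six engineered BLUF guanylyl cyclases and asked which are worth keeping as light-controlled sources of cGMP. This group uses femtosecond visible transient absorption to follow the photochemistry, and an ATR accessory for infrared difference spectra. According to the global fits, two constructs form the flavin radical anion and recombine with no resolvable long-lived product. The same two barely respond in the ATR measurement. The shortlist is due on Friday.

My first impulse is to drop those two, but what have we actually measured? A visible probe still reports yield per excitation, just as an infrared probe does. Users will leave the light on, so I care about occupancy, roughly f = k/(k + 1/τ). Here k is quantum yield times cross-section times photon flux, and τ is the lit lifetime. With τ in seconds, a poor yield might be enough. ATR is still a subtraction, so it hides anything already active in the dark. Agreement between the instruments therefore settles little.

I'll check for a partial flavin red shift under a steady LED, treating it only as a lead. Above all, I need continuously illuminated rates for all six and their parent, using pyrophosphate-coupled NADH loss at 340 nm. I'll compare absolute dark rates too, since a leaky construct makes a poor switch. A GTP titration will give kcat, KM and kcat/KM, and I'll cross-check with quenched samples developed after illumination.

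There is little precedent for guessing the odds, so both stay listed until I have rates.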